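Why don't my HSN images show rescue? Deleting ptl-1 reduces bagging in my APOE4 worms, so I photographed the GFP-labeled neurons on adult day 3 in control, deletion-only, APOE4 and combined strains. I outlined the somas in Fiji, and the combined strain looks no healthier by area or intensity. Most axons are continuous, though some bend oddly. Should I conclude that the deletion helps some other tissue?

That conclusion could miss real neuronal rescue, because deleting ptl-1 itself makes somas look bigger and dimmer. Score those bends, which resemble guidance errors but accumulate in adults. Repeat with FUdR from mid-to-late L4 and compare the fraction of proximal axons showing extra right-angle turns, atypical 45° stretches or anterior hooks. A direct ventral path or single anterior-to-ventral turn is normal. Tally blebbing, beading and loss separately and blind, verifying loss with Nomarski optics. Support comes from one laboratory, so check both readouts against bagging in fertile siblings.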